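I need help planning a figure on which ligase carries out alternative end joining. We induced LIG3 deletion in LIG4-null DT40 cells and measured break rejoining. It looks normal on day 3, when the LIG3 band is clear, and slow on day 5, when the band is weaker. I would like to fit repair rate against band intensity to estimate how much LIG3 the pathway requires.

Hold the fit, because band intensity can greatly overstate working LIG3. Your day 3 cells may already lack activity, and day 5 slowing may reflect apoptosis.

Repeat the induction, scoring death alongside whole-cell extract joining of linearized plasmid. Calibrate the fraction joined against control dilutions. This assay predominantly detects LIG3, even where LIG1 sustains cellular repair. Build the figure from healthy samples with minimal joining, typically around day 3. Normal repair there suggests that little or no LIG3 is needed. Labs disagree on this mismatch, so check band against activity directly.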